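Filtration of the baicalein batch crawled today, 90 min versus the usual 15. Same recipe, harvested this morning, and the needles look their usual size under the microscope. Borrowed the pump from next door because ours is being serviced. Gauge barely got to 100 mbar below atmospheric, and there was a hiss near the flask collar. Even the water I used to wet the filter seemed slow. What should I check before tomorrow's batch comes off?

Check the seal at the flask collar first, because that hiss almost certainly means an air leak. A sound setup typically pulls 600 to 800 mbar below atmospheric, so having only 100 could explain the whole sixfold slowdown. The slow water and normal needles also point to the equipment rather than the batch.

Take the funnel off and look for a cracked, hardened or wrongly sized adapter, then inspect the flask rim and side arm. Replace any chipped or cracked glass, since it can implode. Reseat the funnel on a clean, damp adapter and make sure the hose is snug, as the borrowed pump may take a different bore. If pressing the funnel down gently stops the hiss and deepens the vacuum, you've found it.

The pump itself is the next suspect. Connect it directly to the gauge with the line otherwise blanked off, and it should reach at least 700 mbar below atmospheric within seconds. If it doesn't, look for an open bleed valve or gas ballast, a regulator turned down, or liquid in the head. If it passes, add the hose, trap and stoppered flask one at a time, and see where the vacuum falls away. Once isolated from the pump, the assembly should hold nearly steady for a minute.

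Finish with a rehearsal today, using a wetted filter and 100 mL of water, which should run through ordinary paper in seconds. An empty funnel passes air, so judge the gauge only while liquid covers the filter. If water is still slow under good vacuum, check that you have the usual paper grade and that the funnel plate or frit isn't clogged.

If you can't get a decent vacuum by morning, use house vacuum or another pump, or centrifuge at about 4,000 g for 10 minutes and wash the pellet by resuspending it. Leave the recipe alone, and have a spare adapter beside the flask when the batch comes off.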